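A microbiologist would naturally assume that rinsing a root removes only stray bacteria. Yet clumping Bacillus strains build thick films that shear off in the rinse, so colony counts underrate some excellent colonizers. Any cleanup can mislead when the material of interest is especially easy to remove.

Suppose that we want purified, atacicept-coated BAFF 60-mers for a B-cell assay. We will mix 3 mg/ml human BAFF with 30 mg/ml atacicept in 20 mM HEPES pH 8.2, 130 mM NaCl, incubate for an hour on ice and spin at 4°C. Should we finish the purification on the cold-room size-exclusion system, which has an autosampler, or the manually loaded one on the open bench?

Either choice follows a step that sorts material by physical state, and a product in the unexpected state leaves with the waste. The spin corresponds to the rinse, and the complex to the sheared film. Loading the cold supernatant would yield essentially only free receptor, while the heavy pellet would suggest permanent crosslinking.

Root films are best photographed before they are lost, but this material can be recovered. Although the reason is unknown, the complex falls out on ice and redissolves as coated particles at room temperature. Choose the bench system, and keep the pellet. Check the supernatant for BAFF, dissolve the pellet in the same buffer at room temperature, and do any further spin without cooling. Collect the early peak and keep it off ice.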